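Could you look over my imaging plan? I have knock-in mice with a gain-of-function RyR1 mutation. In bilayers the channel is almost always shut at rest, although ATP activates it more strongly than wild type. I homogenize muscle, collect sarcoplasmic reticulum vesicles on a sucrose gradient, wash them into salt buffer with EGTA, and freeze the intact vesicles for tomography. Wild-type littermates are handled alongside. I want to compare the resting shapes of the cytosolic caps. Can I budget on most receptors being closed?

Yes, budget on a closed majority. Resting recordings can mislead when a sensitized receptor is solubilized in something like CHAPS with lipid, which appears to favor opening enough to tip a weakened closed state. Your receptors stay in their own membrane and never meet detergent, so that push is absent. The stronger ATP response does not change the forecast, since your buffer contains no ATP.

Go ahead with the plan as written. Collect a few tomograms of each genotype and count the usable receptors. Divide the number of particles you need by the usable count per tomogram, taking the closed fraction as close to one, and add your usual margin for thick ice and failed tilt series.

Process both genotypes the same way. If the resolution allows, confirm closure from the inner helices, because the mutation could shift the cap without opening the gate. Then align the two averages on their transmembrane regions and compare the caps, trusting only differences that recur in independent halves of the data.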